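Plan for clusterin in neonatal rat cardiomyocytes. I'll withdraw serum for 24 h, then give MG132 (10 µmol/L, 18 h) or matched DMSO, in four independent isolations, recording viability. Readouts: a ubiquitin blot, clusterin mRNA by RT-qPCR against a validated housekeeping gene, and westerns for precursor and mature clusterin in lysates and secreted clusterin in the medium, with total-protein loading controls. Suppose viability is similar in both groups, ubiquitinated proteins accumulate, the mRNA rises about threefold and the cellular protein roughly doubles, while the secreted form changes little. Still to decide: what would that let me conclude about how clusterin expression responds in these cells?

Let's put the two groups side by side and ask what differs besides the drug. Both come from the same isolations, lose serum for the same time and receive the same DMSO. Viability is similar, so selective cell loss or leakage is an unlikely explanation. Any clusterin induction from serum withdrawal is in both baselines, and we are measuring the response on top of it.

Next we check the denominators, because MG132 could shift those too. To manufacture a threefold mRNA rise, the reference transcript would have to fall by about two thirds, which is implausible for a gene validated under this treatment. Likewise, total protein loading avoids relying on one protein whose turnover might change. The ubiquitinated material that accumulates is far too little to distort that denominator twofold.

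We might also wonder about autophagy, since 18 hours of MG132 can induce it along with heat-shock and other stress responses. Those are largely downstream consequences of proteasome inhibition, so they would be possible routes to the clusterin response. Even a large contribution would leave the measured rise intact. It would matter only if we claimed a particular pathway, or that the proteasome directly degrades clusterin.

So we can conclude that MG132, at a dose that impairs proteasomal degradation, increases clusterin expression in serum-deprived neonatal rat cardiomyocytes, about threefold for mRNA and twofold for cellular protein, without a matching increase in the medium. The mRNA rise shows that the response involves more than protein escaping degradation, and the precursor and mature bands will tell us which form accumulates. We would leave open whether transcription or mRNA stability is responsible, how much slower protein turnover contributes, and why secreted clusterin stays level. The plan supports that conclusion as it stands.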